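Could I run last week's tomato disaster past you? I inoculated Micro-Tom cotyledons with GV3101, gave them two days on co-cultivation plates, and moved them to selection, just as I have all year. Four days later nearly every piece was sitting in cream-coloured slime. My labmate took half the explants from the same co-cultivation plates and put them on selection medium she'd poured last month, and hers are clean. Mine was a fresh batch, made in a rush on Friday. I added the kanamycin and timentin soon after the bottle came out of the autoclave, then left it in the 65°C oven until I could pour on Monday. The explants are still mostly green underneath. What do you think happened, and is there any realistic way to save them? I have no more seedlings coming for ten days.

The weekend at 65°C almost certainly destroyed your timentin, letting the Agrobacterium overgrow. Both ticarcillin and clavulanate break down in hot solution, and your labmate's clean half points squarely at the medium. Kanamycin is much tougher, but your strain probably carries resistance to it on the binary vector.

Green explants have a realistic chance, so I'd try a rescue today:

- Discard anything soft, brown or translucent, and keep the least affected pieces separate.
- Rinse the rest three or four times in sterile water or liquid MS, until the rinse stays clear.
- Swirl them gently for 20 to 30 minutes in liquid MS with 500 mg/l freshly made timentin, then blot thoroughly on sterile filter paper.
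- Space them widely on fresh regeneration medium with your usual kanamycin and 400 to 500 mg/l timentin. Your labmate's spare plates will do for tonight.
- Check daily and transfer the clean pieces every three or four days for two weeks, then return to your normal schedule.

If the slime returns, wash again and add 250 mg/l cefotaxime, though it can slow regeneration. Pieces that are still slimy or have gone soft after two washes aren't worth more effort. Expect fewer shoots than usual, and when you genotype them, include a PCR for a bacterial gene such as virG, since lingering Agro can give false positives.

Throw out the rest of Friday's batch. If you want confirmation first, streak your strain on one of those plates and one of hers, and look for growth on yours alone after two or three days. Growth on both would make me suspect the age of her plates or a resistant strain, but that's unlikely given her clean explants.

Next time, add antibiotics at about 50 to 55°C and pour straight away. If you're rushed, let the medium set without them and remelt it later. Keep the next seedlings coming, and ask whether your labmate can spare some explants, as hers are from the same transformation.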